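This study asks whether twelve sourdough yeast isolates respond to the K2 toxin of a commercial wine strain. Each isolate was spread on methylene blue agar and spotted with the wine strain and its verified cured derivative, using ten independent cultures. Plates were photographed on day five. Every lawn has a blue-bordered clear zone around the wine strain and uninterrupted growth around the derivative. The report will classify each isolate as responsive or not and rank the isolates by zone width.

The analysis will use conventional scoring of the day-five photographs. Such scoring undercounts responders when a lawn without clearing, staining or viability loss is declared unresponsive, since surviving cells may still elongate later. No isolate here is in that position. Each already shows inhibition and staining, so further incubation or microscopy could not change its classification.

Zone width will be measured from the edge of the producer spot to the start of lawn growth. Four measurements at right angles will be averaged to give one value per plate, and the independent culture will be the unit of replication. Blue staining will be recorded separately as present or absent.

Isolates will be classified as responsive on the basis of clearing around the producer and its absence around the cured derivative. They will be ranked by mean width, with 95% confidence intervals shown so that close ranks are not overinterpreted. Any planned comparison between two isolates will use Welch's t-test. The findings will be described as satellite-dependent inhibition and killing under these plate conditions.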